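A fruit fly climbs poorly on its first day of adulthood, although its gene knockdown has supposedly been held off until then. The drug-stabilised repressor responsible works only partly at 25°C, so damage accumulates during development and resembles sudden adult degeneration. As with many biological switches, its off position lets enough through to matter.

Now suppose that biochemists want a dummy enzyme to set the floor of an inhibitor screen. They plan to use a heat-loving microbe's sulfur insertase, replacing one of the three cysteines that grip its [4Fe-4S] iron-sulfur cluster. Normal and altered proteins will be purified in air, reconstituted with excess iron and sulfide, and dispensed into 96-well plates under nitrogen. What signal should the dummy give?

Here too, something hindered is being counted as stopped, so whatever persists will enter the baseline. The substitution is the leaky repressor, and the dummy wells are the supposedly untouched young flies. The floor should therefore read high, distorting every inhibitor's score.

The flies cannot tell us how high. Some iron-sulfur enzymes are killed by one such change, but an insertase of this kind can keep about two-thirds of normal activity and an almost normal spectrum. Reconstitution probably replenishes a cluster that the damaged site otherwise holds poorly.

A single substitution is thus an unreliable negative control. The team should compare cluster absorbance at 410 nm, relative to protein absorbance at 280 nm, before and after reconstitution, since the defect shows best beforehand. They should replace the cysteines in pairs and all together, look for progressive loss, and let the triple set the floor if it proves folded and inactive.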